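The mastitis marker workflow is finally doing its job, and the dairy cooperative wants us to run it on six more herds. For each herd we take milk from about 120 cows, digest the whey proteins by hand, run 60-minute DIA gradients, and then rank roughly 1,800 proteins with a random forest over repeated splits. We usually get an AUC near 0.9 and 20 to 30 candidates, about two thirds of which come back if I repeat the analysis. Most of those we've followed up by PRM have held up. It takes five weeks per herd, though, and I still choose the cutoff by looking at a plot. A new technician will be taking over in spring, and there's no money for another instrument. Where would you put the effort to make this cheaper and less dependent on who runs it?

I'd put most of the effort into plate-based sample preparation, after spending a few days automating the cutoff. Your 120 injections need only about a week of instrument time, so most of the five weeks is going elsewhere. Log the time per step on the next herd to confirm where.

For the analysis, getting two thirds back on the same data suggests avoidable randomness. Try 100 stratified resamples with 1,000 to 2,000 trees each, and keep proteins that rank in the top 30 in at least 70% of them. Start with Gini importance for the ranking, as it can give more repeatable lists than SHAP at similar AUC. That varies between datasets, so compare the two once on identical resamples. Adjust the thresholds on existing herds until they retain your PRM-confirmed markers and different seeds agree about 90% of the time. Then freeze the settings and software versions in one script that also produces a QC report.

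At the bench, move to 96-well SP3 with a multichannel pipette, using about 20 µg of protein and trypsin at 1:50 overnight at 37°C. A herd fits on two plates and should take two or three days. S-Trap plates cost more but are a good alternative if bead handling proves awkward. Randomise cases and controls across plates, include a blank and three pooled whey digests on each, and inject a pooled QC every ten samples. Freeze enough of that pool now for all six herds.

Next, compare 30-minute gradients with your current method on about 20 existing digests. Switch if the confirmed markers keep their fold changes, with CVs below about 20% in replicate injections.

If the cooperative mainly wants known markers tested, and they already carry over between herds, the bigger saving is a scheduled PRM panel of 15 to 25 proteins on a 15 to 20 minute gradient. Keep DIA if they want new or herd-specific candidates.

Before spring, have the technician, or a colleague standing in, process 24 archived samples from the written protocol alone. Wherever they need to ask you something, the protocol needs another line.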